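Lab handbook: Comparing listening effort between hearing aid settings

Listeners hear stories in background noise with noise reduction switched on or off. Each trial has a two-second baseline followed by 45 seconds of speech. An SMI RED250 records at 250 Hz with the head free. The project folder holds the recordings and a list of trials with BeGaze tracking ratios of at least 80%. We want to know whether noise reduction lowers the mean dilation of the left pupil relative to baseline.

These trials were accepted on SMI's tracking ratio alone, and that ratio does not count blink-labeled samples as lost. The software apparently allows a blink to last indefinitely, so even a trial scoring near 100% may lack a third of its left-pupil signal. Interpolating such gaps can create or erase a difference between settings. Steps 2 to 4 matter most.

1. Export raw timestamps, diameters and event labels for both eyes. Judge trials on the left, because one eye can drop out while the other continues.

2. Count samples with a positive diameter and no blink label before interpolating or smoothing, which would disguise gaps. Divide by 250 for measured seconds, then by 47 for coverage.

3. Reject trials whose longest blink exceeds 5,000 ms. Real blinks take a few hundred milliseconds, so this limit still tolerates a quick eye rub. Check coverage as well, because many shorter gaps can empty a trial.

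4. Require at least 200 valid baseline samples and no baseline blink over 500 ms. An error here shifts every corrected value in the trial.

5. Delete 100 ms on each side of blinks, where the eyelid distorts diameter. Finish cleaning and recount to obtain usable seconds.

6. Plot coverage against the ratio, and overlay blink labels on both eyes' traces for discrepant trials. Brief gaps in both eyes fit real blinking, while long or one-eyed gaps suggest lost tracking. Adjust the limits to your distributions, since they are practical choices and the error's typical size is unknown.

7. Record exclusions by rule and setting, and the median and minimum measured and usable seconds in retained trials. Readers need these figures because a substantial share of listed trials may fail.

8. Subtract each retained trial's baseline mean from its speech mean. Average by listener and setting, then compare settings within listeners, so that each person serves as their own control.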